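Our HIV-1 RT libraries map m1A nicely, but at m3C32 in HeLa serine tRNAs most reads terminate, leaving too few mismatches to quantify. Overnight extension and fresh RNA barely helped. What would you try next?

I'd try ProtoScript II. Although it is an M-MuLV derivative, it tends to stop less at m3C than HIV-1 RT while still misincorporating strongly, mainly giving C-to-T changes. Bypass depends on both the enzyme and the modification, so good m1A performance doesn't guarantee m3C readthrough, and your overnight result suggests more time won't help.

1. Check the exact stop in your existing reads. An m3C32 block should leave cDNA ending opposite 33, or 32 if a base is inserted but not extended. Stops around 37 or 38 instead implicate the A37 modification, particularly ms2i6A in mitochondrial tRNA-Ser(UCN).

2. Compare ProtoScript II with HIV-1 RT on one RNA prep, since buffer and sequence context could change the ranking. Use its supplied buffer with 1 mM dNTPs and 10 mM DTT for one hour at 42 °C, then 16 hours at 35 °C, though the overnight step may be unnecessary. Screen with a labeled primer on a denaturing gel before making libraries.

3. If stops persist, try a group II intron RT, such as Induro or TGIRT-III. For TGIRT, start with mim-tRNAseq-style conditions: about 100 ng of adapter-ligated tRNA, 500 nM enzyme, 50 mM Tris-HCl pH 8.3, 75 mM KCl, 3 mM MgCl2, 5 mM DTT and 1.25 mM dNTPs, at 42 °C for 16 hours. The low salt matters for readthrough. For Induro, start with its supplied buffer at 42 °C and compare two hours with overnight.

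4. If you need to keep HIV-1 RT, raise the dNTPs to about 1 mM each, keeping magnesium in excess, then titrate 0.1 to 1 mM MnCl2. Manganese encourages bypass but increases background errors, so check unmodified cytosines too.

5. Validate the best condition with an AlkB-treated aliquot, in which both stops and mismatches at 32 should fall. Mismatch rate isn't directly percent methylation, so absolute values need calibration with known mixtures of modified and unmodified RNA.

Your current data may still be usable if the libraries capture truncated cDNAs through circularization or adapter ligation after RT. Add the stops to the readthrough mismatches and divide by all reads reaching position 33 for a relative measure.

If readthrough remains poor, I'd move to HAC-seq, which detects m3C by chemical cleavage. For just a few serine tRNAs, the same chemistry followed by a northern blot is cheaper.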